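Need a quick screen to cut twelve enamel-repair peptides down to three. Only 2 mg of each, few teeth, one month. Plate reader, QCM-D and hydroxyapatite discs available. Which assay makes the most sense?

I'd use the plate reader to measure mineral growth on peptide-coated hydroxyapatite discs, then confirm the leaders on enamel. That is closer to repair than QCM-D binding, since strong binders can inhibit growth, and it uses little peptide.

In the first week, establish conditions with bare discs and a known active peptide if you have one. Coat each disc with 50 µL at 0.5 mg/mL for an hour in a humid box, rinse, and move it to a fresh well. Six discs take only 150 µg. Add 1.5 mM calcium, 0.9 mM phosphate, 130 mM potassium chloride and 20 mM HEPES at pH 7.0, using about 0.5 mL for a 5 mm disc, then seal and incubate at 37 °C. Take small samples at 0, 2, 6 and 24 hours, and measure phosphate loss with malachite green after diluting into range. Adjust the volume or timing so bare discs consume about 10 to 20%, leaving room to see improvement.

Screen all twelve in week two, in triplicate on two separate days. Include bare discs and wells without discs, and reject runs where the solution precipitates by itself. Rank by early uptake relative to bare discs. Measuring each disc's uptake before coating helps correct for differences in porosity.

Use the remaining fortnight to test the top five on enamel. Cut several slabs per tooth, etch with 37% phosphoric acid for 30 seconds, coat, and mineralize for seven days with daily changes, keeping an uncoated control from each tooth. Use the same mild solution or artificial saliva. Concentrating it to save time can leave disordered mineral on coated and uncoated slabs alike, probably through spontaneous precipitation, and hide a good peptide. Choose your three by microhardness recovery or SEM, even if you must borrow the instrument, because uptake alone cannot show that the mineral is attached or aligned.

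If the discs cannot separate the peptides, use QCM-D with hydroxyapatite sensors to follow adsorption, rinse resistance and subsequent mineral gain. It is also the better first choice if retention is your main concern, but it is slower. Avoid ranking by turbidity alone, which rewards precipitation in solution.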